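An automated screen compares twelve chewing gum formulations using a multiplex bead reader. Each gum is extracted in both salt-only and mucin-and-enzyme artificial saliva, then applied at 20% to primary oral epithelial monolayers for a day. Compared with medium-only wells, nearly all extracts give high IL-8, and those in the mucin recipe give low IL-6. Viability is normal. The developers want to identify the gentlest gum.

**1. What would a quick reading get wrong?**

It would credit the gums with changes that saliva can cause alone, whichever instrument reads them. Salt-only saliva at 5–20% can elevate IL-8 dose-dependently, up to around 15-fold, in fully viable monolayers. The mucin recipe can elevate IL-8 while depressing IL-6.

**2. How should the screening conditions be chosen?**

Run each gum-free recipe at 1, 2.5, 5, 10 and 20%, reading samples neat, 1:5 and 1:25. For every analyte, calculate blank divided by medium. Retain the highest percentage meeting limits predetermined from control variation. If neither recipe qualifies, use medium for extraction or qualify another model. Three-dimensional tissue generally lacks a consistent IL-8 increase, but its other markers can shift, so recipe, percentage and model must pass as a combination.

**3. What makes the final ranking credible?**

Rescreen at one qualified saliva percentage and divide each gum's result by its own recipe's blank. Show concentrations and vehicle ratios alongside. Verify that a known inflammatory stimulus remains detectable. Because little is known about how these backgrounds vary between people, repeat with different donors.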